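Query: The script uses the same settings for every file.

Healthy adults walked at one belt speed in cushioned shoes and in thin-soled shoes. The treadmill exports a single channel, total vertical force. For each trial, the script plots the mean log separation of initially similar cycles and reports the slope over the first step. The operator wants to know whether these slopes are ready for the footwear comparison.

No change is needed. A shared fitting interval causes trouble when it is applied to signals whose rapid rises have different durations, as when force is analysed alongside centre of pressure, which keeps climbing for about 1.5 strides or more. These files contain only vertical force. Its rise typically lasts around 0.5–0.75 stride, so the first step falls within it. Keep the fit from 0 to 0.5 stride, give the fitted lines their routine visual check, express the slopes per stride, and compare the shoes within each walker.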